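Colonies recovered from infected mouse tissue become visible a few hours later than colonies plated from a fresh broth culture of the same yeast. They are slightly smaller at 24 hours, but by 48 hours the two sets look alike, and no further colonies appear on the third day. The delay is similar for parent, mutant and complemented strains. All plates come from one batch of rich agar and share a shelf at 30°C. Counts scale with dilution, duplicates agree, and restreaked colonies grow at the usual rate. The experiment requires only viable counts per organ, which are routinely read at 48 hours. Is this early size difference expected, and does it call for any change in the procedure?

Yes, this is expected, and the procedure needs no change. Yeast coming out of tissue have been living with limited nutrients and host stresses, and then go through homogenization, so they take a little longer to start dividing than cells from fresh broth. A few hours of extra lag gives visibly smaller colonies at 24 hours, and the difference fades as colony expansion slows.

What matters for a viable count is whether every colony that is going to appear can be counted when you read the plate. Yours can, since nothing new comes up on the third day. Counts that scale with dilution argue against inhibition by material carried over from the tissue, and agreeing duplicates show that the plating is consistent. Normal growth on restreaking indicates a temporary physiological state, and because parent, mutant and complemented strains share the delay, it does not bias the comparison between them.

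Keep using the same medium at 30°C, read at 48 hours, and calculate CFU per organ as usual. A line in the protocol saying that colonies from tissue look smaller on the first day would save a new colleague from worrying or counting too early.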